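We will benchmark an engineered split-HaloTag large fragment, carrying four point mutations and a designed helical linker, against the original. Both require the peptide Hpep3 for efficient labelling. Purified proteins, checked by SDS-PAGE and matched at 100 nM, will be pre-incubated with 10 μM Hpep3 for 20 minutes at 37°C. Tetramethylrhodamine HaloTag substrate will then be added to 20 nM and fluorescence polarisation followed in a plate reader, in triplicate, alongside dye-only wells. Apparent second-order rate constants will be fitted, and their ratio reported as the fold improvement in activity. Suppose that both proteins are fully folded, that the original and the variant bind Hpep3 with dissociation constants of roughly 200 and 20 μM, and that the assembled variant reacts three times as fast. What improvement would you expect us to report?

The assembled variant reacts three times as fast, so one might expect a threefold improvement. That requires both proteins to be equally complemented, but 10 μM Hpep3 is below both dissociation constants. The original will be about 5% bound (10/210) and the variant about 33% bound (10/30), a sevenfold difference that multiplies the gain in reactivity.

You would therefore report roughly 21-fold. This is a real labelling advantage at 10 μM peptide, but it overstates the assembled enzyme's improvement sevenfold. Titrate Hpep3 and fit the apparent rate constants to a binding curve, then report the tenfold gain in affinity and the threefold gain in limiting rate separately.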